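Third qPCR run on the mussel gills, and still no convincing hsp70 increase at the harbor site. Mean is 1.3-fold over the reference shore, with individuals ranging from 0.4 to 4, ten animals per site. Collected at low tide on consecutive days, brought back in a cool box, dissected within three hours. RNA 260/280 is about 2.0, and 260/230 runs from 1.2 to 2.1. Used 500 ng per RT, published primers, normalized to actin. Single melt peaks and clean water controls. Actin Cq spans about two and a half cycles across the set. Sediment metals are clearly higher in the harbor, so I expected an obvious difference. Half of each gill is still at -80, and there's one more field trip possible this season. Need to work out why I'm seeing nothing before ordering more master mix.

My best bet is that there's no large sustained difference, and sampling noise would hide a small one. Chronically exposed mussels can acclimate, and sediment metals needn't reflect tissue dose. A fourth run on the same cDNA won't help, so I'll work through these instead:

- Shore temperature and handling could swamp any metal effect. Different days, air exposure and three hours in transit all matter for hsp70, so I'll check Cq against dissection order and look up both days' weather. The frozen halves share that history.
- Actin's spread is nearly sixfold. If it differs by site, normalization could be hiding induction, and I'll need two validated references, perhaps EF1-alpha and a ribosomal protein gene.
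- Low 260/230 could mean inhibition. If it tracks late actin Cq, I'll test a tenfold cDNA dilution, expecting a 3.3-cycle shift, check RNA integrity and re-extract poor samples.
- The primers might target constitutive hsc70, which I can check by BLAST today.

On the last trip, I'll take about 20 size-matched mussels per site at the same shore height on the same tide, preserving gills on the spot. A few extra reference animals, heat-shocked, will provide a positive control. I'll also measure tissue metals and metallothionein MT20, trying MT20 on the frozen gills first. If those rise and hsp70 stays flat, I'll report exposure without detectable hsp70 induction.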